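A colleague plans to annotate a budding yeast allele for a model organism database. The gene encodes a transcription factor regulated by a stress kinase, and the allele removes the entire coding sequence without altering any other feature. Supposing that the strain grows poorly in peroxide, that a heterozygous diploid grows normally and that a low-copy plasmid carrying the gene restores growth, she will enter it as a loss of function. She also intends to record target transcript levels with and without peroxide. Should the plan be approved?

The proposed classification is correct. The reason to hesitate over some recessive, rescuable alleles is that they encode a changed protein. A missense transcription factor can pass both tests while actively repressing its targets, and it should stay unclassified until it has been knocked down and compared with a null. Here the whole coding sequence is gone and nothing else is affected. No mutant protein can be made, and the strain is itself the null.

She can follow the routine procedure.

1. Record the deletion boundaries, strain background and mating type, so that users can identify exactly which allele the entry describes.

2. Grow the parent and deletion strains to the same phase, adjust them to equal density and spot serial dilutions on plates with and without peroxide. The untreated plates distinguish stress sensitivity from generally slow growth.

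3. Compare the heterozygous diploid with matched wild-type and homozygous deletion diploids. This documents recessiveness without confusing it with an effect of ploidy.

4. Compare the deletion carrying the rescue plasmid with both deletion and parent carrying empty vector, all on the same selective medium. Repeat with independent transformants.

5. Measure endogenous target transcripts in parent and deletion cultures before and after peroxide treatment, using independent cultures and stable reference genes. Enter basal expression and induction separately, since one can be normal while the other fails.

6. Attach the dose, medium and temperature to each phenotype. Sensitivity to peroxide does not establish sensitivity to other stresses.

The wording should follow the measurements. Lost induction would support a positive role in the response, while unchanged basal levels would not justify a statement that the factor never represses. Neither outcome affects the allele type, and a knockdown would have nothing to act on. Approve the plan and enter the allele as a null, with complete loss of function.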